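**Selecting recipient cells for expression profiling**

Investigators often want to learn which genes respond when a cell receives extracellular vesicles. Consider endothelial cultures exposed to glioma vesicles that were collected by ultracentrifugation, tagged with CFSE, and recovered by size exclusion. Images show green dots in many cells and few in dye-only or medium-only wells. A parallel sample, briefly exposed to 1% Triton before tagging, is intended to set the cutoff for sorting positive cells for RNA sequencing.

Establish what the detergent-treated sample contains before using it to define a negative cell. It can produce almost undiminished fluorescence, because the dye marks proteins and the column collects resistant vesicles and large aggregates alike. A cutoff based on it may discard true recipients, while one based on dye alone may admit cells containing only aggregates.

Examine treated and untreated eluates by electron microscopy, particle counting, and fluorescence. Persistent bilayers indicate incomplete lysis and warrant a trial of more detergent for longer. Fluorescent particles lacking bilayers point toward aggregates and further purification on a density gradient. These adjustments are unvalidated, and the supporting evidence is sparse, so repeat the examination afterward.

Next, apply equal eluate volumes from matched inputs and compute 100 × (treated − dye-only) / (untreated − dye-only) across independent preparations. A small residual, together with loss of the labeled particles, supports using the control to set the cutoff. With a large residual, expression differences can be linked only to CFSE-labeled material, although vesicles may still contribute.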